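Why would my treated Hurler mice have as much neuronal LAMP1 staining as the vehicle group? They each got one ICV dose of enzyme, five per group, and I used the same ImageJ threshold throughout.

My best bet is that one dose didn't correct those neurons enough, or for long enough, to shrink their lysosomes. LAMP1 is an indirect readout, so the enzyme may still have worked. First compare your vehicle group with age-matched unaffected mice stained alongside them. If those don't separate clearly, the assay can't show rescue.

These are the causes I'd consider, likeliest first:

1. Too little enzyme reached the neurons. ICV exposure falls steeply away from CSF surfaces, so compare regions near and far from the ventricle, ideally staining for iduronidase. Correction only nearby calls for higher, repeated or bilateral doses.

2. The timing missed the effect. LAMP1 can lag behind substrate clearance in the first few days, while storage returns over the following weeks to months. I'd try one to two weeks after the last dose.

3. The measurement hides a difference. A fixed threshold only works with matched staining and acquisition, and a low one merges large and small lysosomes. Use unsaturated confocal images and measure puncta size and integrated intensity within NeuN-defined cell bodies, excluding bright neighbouring glia. Analyse blind, with one value per mouse.

4. The injection or enzyme failed. Check the needle tracks and assay a leftover aliquot with the 4-MU iduronide substrate. Plot each mouse, since two misses out of five could erase the effect. If the enzyme is active, test uptake in MPS I fibroblasts with and without 5 mM mannose 6-phosphate, which should block it.

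If you have frozen brain, iduronidase activity and heparan sulfate will separate these fastest. Reduced substrate points towards LAMP1 lag, the imaging or mainly glial correction. Activity without clearance suggests early sampling or poor uptake, while no change in either suggests failed dosing or late sampling. With only fixed tissue, try GM3 ganglioside staining as a second storage readout.

For the next cohort, I'd give three or four weekly doses and take two extra mice 48 to 72 hours after the first to confirm delivery to neurons by staining. At 24 hours, an ICV enzyme can be measurable in homogenates yet still sit mainly around vessels. Iduronidase's timing may differ, so if only vessels stain, collect later before raising the dose.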